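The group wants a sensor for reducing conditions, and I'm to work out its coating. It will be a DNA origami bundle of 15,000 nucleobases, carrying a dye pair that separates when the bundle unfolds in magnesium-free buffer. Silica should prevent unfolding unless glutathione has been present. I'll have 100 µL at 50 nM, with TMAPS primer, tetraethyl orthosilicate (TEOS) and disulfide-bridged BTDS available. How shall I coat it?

It's tempting to use mostly the responsive ingredient, with a dash of the quick one to hurry things along. That would put them in competition, however, and the very quickness I wanted could decide what gets made. Whatever condenses first probably becomes a self-supporting shell, so cutting the later additions achieves little.

For me, that shell would come from TEOS. The bundle would stay folded after reduction, and the sensor would give false negatives. Origami crystals can stay intact this way even with BTDS in fivefold excess. Other labs have had mixed outcomes, and single bundles may differ, so I'd have to test any blend before trusting it.

I'll use BTDS without TEOS and pay in reagent and days. My 5 pmol of origami contains 75 nmol of nucleobases. Sixfold TMAPS is 450 nmol, and 125-fold BTDS is about 9.4 µmol, added undiluted after priming. I'll rotate for four days, since the several hours that suffice for TEOS won't give protection.

Then I'll hold aliquots for three hours with or without fresh 10 mM glutathione, wash, and give them at least three hours in magnesium-free Tris-acetate-EDTA. On a gel with bare and TEOS-coated controls, only the bare and reduced BTDS bundles should have come apart.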